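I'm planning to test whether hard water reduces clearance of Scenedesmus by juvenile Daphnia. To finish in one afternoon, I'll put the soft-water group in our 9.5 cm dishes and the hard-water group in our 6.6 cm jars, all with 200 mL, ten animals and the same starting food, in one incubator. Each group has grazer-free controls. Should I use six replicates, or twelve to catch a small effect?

Before counting replicates, look at what travels with your treatment: each group gets its own kind of enclosure. If an enclosure alters the activity you are measuring, it shifts every replicate the same way. More replicates then make you surer of a difference without telling you its source.

Here the hard-water animals will be in a column about 0.9 times as deep as it is wide, against 0.3 for the others. Daphnia moves more slowly in the taller shape, probably because of extra upward swimming and resting, and probably finds less food as a result. You could obtain convincing inhibition even if hardness did nothing, and twelve replicates would make that false conclusion more likely.

Raising depth relative to diameter lowers clearance at equal volume, and neither ample oxygen nor control correction removes the effect. Put both waters in one vessel type at one fill. If you are short of glassware, spread the work over two afternoons with both treatments on each. Alternatively, divide dishes and jars equally between treatments and include shape and its interaction with hardness in the analysis. Begin with six grazed vessels and six controls for each combination you use, and let the scatter within those groups tell you whether you need twelve.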